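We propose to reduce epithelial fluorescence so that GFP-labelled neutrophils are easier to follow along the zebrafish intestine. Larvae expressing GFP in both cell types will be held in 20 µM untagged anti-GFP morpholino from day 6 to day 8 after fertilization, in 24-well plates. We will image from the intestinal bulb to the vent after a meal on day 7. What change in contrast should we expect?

The proposal applies one bath to cells with very different appetites for fluid. A reagent that cannot diffuse through membranes goes chiefly where it is actively engulfed. Heavy intake can yield an effective dose despite trapping in vesicles, while neighbouring cells receive little.

Here the avid cells are the specialized mid-intestinal enterocytes. Neutrophils do not take up the oligo, so they should stay bright. The anterior epithelium probably will too. Cells will thus be easier to detect in one stretch, which could be misread as recruitment to it.

Expect a partial, regional improvement. Ordinary morpholino at 20 µM, supplied from day 6 for 24 hours before a challenge and throughout it, does knock down expression in those pinocytic enterocytes without gavage or a carrier. Keep the full 48 hours because GFP is stable, and leave the oligo untagged, since fluorescein would mask dimming. Add control-oligo siblings and compare integrated density minus the product of area and mean background. Restrict the tracking aim to the uptake segment, provided that it dims enough.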